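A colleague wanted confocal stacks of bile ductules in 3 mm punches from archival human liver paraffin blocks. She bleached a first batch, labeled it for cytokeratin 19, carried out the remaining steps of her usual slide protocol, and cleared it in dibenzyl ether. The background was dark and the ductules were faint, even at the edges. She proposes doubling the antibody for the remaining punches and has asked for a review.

Her slide protocol ends with a copper sulfate quench, and that is the first thing to change. Thin sections tolerate copper after staining, but in thick, cleared tissue it suppresses labeling along with pigment, probably by acting on bound fluorophores. Extra antibody would meet the same treatment. Poor penetration alone would also be expected to spare the edges.

She should move the quench ahead of all antibodies. Bleached, washed punches need three hours in 10 mM copper sulfate with 50 mM ammonium acetate, pH 5, rocking in darkness at room temperature. She should then wash in PBS for an hour, another hour, and overnight before labeling. Suppression lasts through staining and clearing, so no final quench is needed. Rewashing may not rescue the first batch.

Because experience differs between laboratories, she should confirm the change on paired pretreated and untreated punches, including some without primary antibody. With laser power and gain unchanged, she should record background and signal above background separately at the rim and core. Only the background should fall.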